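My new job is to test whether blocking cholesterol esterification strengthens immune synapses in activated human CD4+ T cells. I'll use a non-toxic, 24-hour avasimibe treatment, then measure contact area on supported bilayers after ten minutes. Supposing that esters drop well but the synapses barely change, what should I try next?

A higher dose is tempting, but I'd still be treating a drug's net effect as the effect of losing one enzyme. When a compound disturbs two pathways that feed the same readout, their contributions can add or cancel, so even a flat result is ambiguous. Here a second change in the membrane could hide a real gain from blocking esterification, and I'd abandon a sound idea.

Avasimibe does have such an action in these cells, on the limited evidence available. It suppresses glucosylceramide synthase, so that the plasma membrane gains ceramide and loses hexosylceramide, much as with the synthase inhibitor D-PDMP. I can't predict whether that helps or hinders a synapse.

My next move is therefore to separate the two actions. Beside vehicle and avasimibe I'll run pactimibe, which spares the synthase, at a non-toxic dose giving similar ester loss. A fourth arm gets eliglustat to inhibit the synthase selectively, since D-PDMP has other actions of its own. In each I'll measure esters, free cholesterol, and plasma membrane ceramide and hexosylceramide. If cancellation is the explanation, pactimibe should enlarge the contacts with sphingolipids unchanged, and eliglustat should shrink them. If both shift their intended lipids and neither moves contact area, I'll report no detectable role for esterification under these conditions.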